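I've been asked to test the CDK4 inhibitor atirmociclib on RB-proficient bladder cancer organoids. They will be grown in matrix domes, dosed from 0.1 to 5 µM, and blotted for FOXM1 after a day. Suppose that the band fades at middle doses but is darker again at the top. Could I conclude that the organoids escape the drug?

I'd be reading the whole curve through one target. Inhibitors can also catch related enzymes whose loss pushes the readout the opposite way. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase it, probably by blocking kindred enzymes that consume it.

My kindred enzymes are CDK1 and CDK2. Cells stuck in G2/M are rich in FOXM1, so I might call an arrested culture resistant.

In prostate lines, atirmociclib produces this partial rebound at a few micromolar, probably through other CDKs. For organoids I can only suspect it. I'll compare my doses with the full CDK profile, measure DNA content and growth, and treat RB-deficient organoids too. More G2/M cells, continued growth inhibition and activity without RB would suggest extra targets. I'll claim escape only if growth recovers despite continued exposure.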